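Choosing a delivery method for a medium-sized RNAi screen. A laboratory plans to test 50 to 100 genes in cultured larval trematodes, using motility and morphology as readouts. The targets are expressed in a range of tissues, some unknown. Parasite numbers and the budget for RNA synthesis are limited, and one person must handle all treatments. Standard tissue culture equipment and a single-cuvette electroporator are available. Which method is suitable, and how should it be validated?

Soaking in long dsRNA is the best choice. It works in multiwell plates, uses few parasites, and avoids pulse damage that could confound motility and morphology. Electroporating hundreds of samples individually would be slow for one person.

Transcribe 300 to 500 bp dsRNAs from T7-tagged PCR products, avoiding stretches shared with other genes. For schistosomula, start with 100 to 200 larvae in 200 µl at 30 µg/ml, which takes just 6 µg per well per dose. Use triplicate wells, replenish dsRNA at medium changes, and record short videos on days 3, 7 and 14. Other species may need different conditions. Fill the outer wells with sterile water to limit evaporation.

Validation should come in four stages:

- Pilot six to eight genes from different tissues, comparing soaking at 10, 30 and 60 µg/ml with electroporation. Keep dsRNA in the medium after the pulse, because newly transformed Schistosoma mansoni larvae seem to take up most of it during culture, probably by swallowing it. Results vary between laboratories, so check whether the pulse adds anything at the same dose. Measure knockdown at days 3 and 7, using qPCR primers outside the dsRNA and two stable reference genes. Choose the lowest non-toxic dose giving about 70% knockdown for most targets.
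- Screen in batches of 15 to 20 genes, after confirming larval expression. Include untreated larvae, an irrelevant dsRNA such as mCherry, and a positive control from the pilot on every plate.
- Randomise positions, score blind, and set hit thresholds from control variation beforehand. Treat the well as the unit of analysis.
- Confirm hits with a second, non-overlapping dsRNA, qPCR and three independent parasite batches.

The main limitation is uneven silencing between tissues, so a negative result is uninformative unless knockdown was measured. Reserve electroporation for priority genes that resist soaking, starting with one 20 ms square pulse at 125 V in a 4 mm cuvette, followed by the usual soak. If soaking fails across the pilot and the pulse helps, electroporate a shorter gene list. Synthetic siRNAs are worth their cost mainly when close paralogues leave too little unique sequence for long dsRNA.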